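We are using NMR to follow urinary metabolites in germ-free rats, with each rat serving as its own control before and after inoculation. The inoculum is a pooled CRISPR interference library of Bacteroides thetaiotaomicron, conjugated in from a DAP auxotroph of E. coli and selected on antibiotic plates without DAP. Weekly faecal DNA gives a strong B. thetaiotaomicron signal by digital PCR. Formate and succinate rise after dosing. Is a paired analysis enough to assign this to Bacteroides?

Your guides arrived in live E. coli, which can survive that selection and enter the rats with the library. Pairing cannot separate two organisms given together, Bacteroides digital PCR sees only one, and E. coli makes both acids.

First, incubate inoculum plates in air, with and without DAP. Even if they stay bare, shotgun-sequence your faecal DNA, including pre-dose samples, extraction blanks and a donor-spiked control. Verify any E. coli by culture and donor-specific markers. If it is confirmed, report both organisms' loads and repeat with a donor-free pool before crediting Bacteroides.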